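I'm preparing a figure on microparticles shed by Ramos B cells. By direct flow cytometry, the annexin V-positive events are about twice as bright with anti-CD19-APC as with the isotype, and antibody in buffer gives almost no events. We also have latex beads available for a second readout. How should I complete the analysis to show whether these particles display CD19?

The usual approach counts anything above isotype as positive, but anti-CD19 can produce a shift like yours on particles with no CD19. A buffer tube cannot reveal that, because it offers no particles to stick to.

Instead, grow CEM and U937 cells, verify that they lack CD19, and isolate their microparticles alongside Ramos under identical serum-free conditions. Give equal particle amounts the same dose of your filtered, titrated conjugate. Use CD41-stained platelet microparticles as a positive control, and analyze annexin V-positive and annexin V-negative events separately.

Within each gate, take Ramos fluorescence minus negative particle fluorescence. Claim CD19 only when that gap reliably exceeds the spread among negative preparations. If everything shifts together, write that you detected no specific staining, without claiming absence. Take borderline results to immunogold electron microscopy.

For the bead readout, first try each antibody on blocked beads without particles, since experience with blocking varies. Should background remain, try staining and washing before coupling, with an antibody-only control. Include CEM and U937 particles whichever order you choose.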